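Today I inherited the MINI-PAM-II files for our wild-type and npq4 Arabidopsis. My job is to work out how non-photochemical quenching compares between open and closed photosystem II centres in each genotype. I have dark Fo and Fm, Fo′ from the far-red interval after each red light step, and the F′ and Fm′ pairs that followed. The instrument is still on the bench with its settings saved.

Normally I would put Fo′ straight into (Fo/Fo′ − 1) × Fm/Fo, but onboard far-red can brighten the measuring light and erase part of the small decline I need. So I'll toggle it over inert fluorescent plastic, divide my far-red readings by the on/off ratio, and only then subtract photosystem I and calculate.

I also want a second estimate from readings taken almost together. Using points where centres have reopened, I'll fit Fm/F′ − 1 against Fm/Fm′ − 1, leaf by leaf. That slope should match my open-to-closed ratio.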